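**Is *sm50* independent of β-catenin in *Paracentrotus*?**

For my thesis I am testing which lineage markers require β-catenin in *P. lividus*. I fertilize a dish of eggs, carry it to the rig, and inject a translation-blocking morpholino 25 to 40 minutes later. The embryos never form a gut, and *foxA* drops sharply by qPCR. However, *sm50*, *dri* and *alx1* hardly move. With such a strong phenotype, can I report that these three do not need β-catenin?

**Accepted answer**

No, because your embryos were making β-catenin while they waited for the needle. A morpholino stops further synthesis but spares that first supply, and around 20 minutes' worth is enough to turn on skeletogenic genes in this species. They do require β-catenin. Gut formation takes hours of production, so early and late blocks give similarly animalized embryos.

The essential change is to **inject first and fertilize afterward**. Split one spawning into injected eggs, zygotes injected on your present schedule, and uninjected controls. Collect RNA at late blastula and mesenchyme blastula, and add *gcm* to your panel.

Both injected groups should show more than a twofold fall in *foxA* and *gcm*. If your three genes disappear only in the egg-injected group, report that they depend on β-catenin and that brief production suffices. Also stain for *tbr* in situ, since a late block can leave fewer, scattered positive cells stuck in the epithelium despite ordinary qPCR values.

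The 20-minute figure comes from lightly replicated photorelease work, so your sibling comparison will check that it holds for direct injection.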